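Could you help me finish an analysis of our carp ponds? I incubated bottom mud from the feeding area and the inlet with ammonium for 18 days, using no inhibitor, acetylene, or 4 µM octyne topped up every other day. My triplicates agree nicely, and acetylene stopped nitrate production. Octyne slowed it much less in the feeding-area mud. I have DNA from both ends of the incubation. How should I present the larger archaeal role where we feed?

Hold that claim, because bacteria in the feeding-area mud may simply be escaping the octyne. Top-ups, tight triplicates and a successful acetylene control cannot exclude this.

First, run bacterial and archaeal amoA qPCR on your DNA. If bacterial copies rose while the octyne bottles made nitrate, inhibition was incomplete. In that case, fit a two-group growth model to nitrate and gene counts from all treatments, giving each mud its own fraction of surviving bacterial activity. Compare sites using the modeled uninhibited rates. Meanwhile, call your measurement "octyne-resistant nitrification" and say it may include bacteria.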